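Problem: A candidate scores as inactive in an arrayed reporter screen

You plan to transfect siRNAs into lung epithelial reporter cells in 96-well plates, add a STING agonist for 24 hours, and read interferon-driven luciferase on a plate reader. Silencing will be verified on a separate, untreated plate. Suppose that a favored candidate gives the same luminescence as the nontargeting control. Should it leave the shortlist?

Keep it until you know that it stays silenced under the agonist, which neither luminescence nor the untreated plate shows. Hairpin-silenced FGFR1 mRNA rebounds after a day of transfected poly(dA:dT) in tamoxifen-resistant T47D and MCF7 cells, although control levels don't move. Whether siRNAs or STING agonists share that behavior is unsettled, so check first.

At reading time, harvest matched candidate and nontargeting wells, with and without agonist, and measure the target by RT-qPCR. Accept the score if depletion holds. If the agonist shrinks the difference, reclassify the candidate from inactive to inconclusive.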